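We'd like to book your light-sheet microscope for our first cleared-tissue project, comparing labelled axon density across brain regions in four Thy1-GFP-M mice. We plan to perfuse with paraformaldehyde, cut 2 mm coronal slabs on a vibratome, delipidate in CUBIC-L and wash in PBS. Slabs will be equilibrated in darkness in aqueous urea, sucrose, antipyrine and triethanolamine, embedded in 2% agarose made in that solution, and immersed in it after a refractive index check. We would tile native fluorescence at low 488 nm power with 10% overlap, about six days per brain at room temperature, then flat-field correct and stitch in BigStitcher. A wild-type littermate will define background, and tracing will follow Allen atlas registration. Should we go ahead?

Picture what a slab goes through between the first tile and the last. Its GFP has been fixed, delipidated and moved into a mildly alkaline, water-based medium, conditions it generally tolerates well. But surviving preparation is different from staying equally bright for six days at room temperature. Does anything in the plan test that assumption? The wild-type has no GFP to lose, the index check concerns optics, and flat-fielding corrects shading within tiles. If fluorescence declines, faint axons in late regions will drop below the tracing threshold and look like sparser labelling. Shuffling tile order would only spread the loss, and rescaling cannot restore fibres lost in noise.

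Reasoning identifies that risk, but the rest comes only from experimental findings. Native GFP does fade over days, both under light and while simply sitting, so low power may not suffice. Adding EDTP, sold as Quadrol, makes it brighter and slows the loss. The mechanism is unknown, and the evidence over several days is mostly qualitative.

We should go ahead after adding 1% EDTP by weight to the equilibration solution, gel and bath, so that it cannot wash out, and do the index check on that final mixture. Since protection is partial, we should also reimage the first tile at the end before trusting regional differences.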